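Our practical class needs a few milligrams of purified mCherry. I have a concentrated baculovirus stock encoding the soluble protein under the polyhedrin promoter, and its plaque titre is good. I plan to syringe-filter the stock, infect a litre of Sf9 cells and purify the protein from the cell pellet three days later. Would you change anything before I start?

Your mCherry will be made afresh by the infected Sf9 cells, so the inoculum only needs to bring in its genome. Filtering concentrated baculovirus causes trouble when free protein inside the envelope is itself the payload, because its delivery can collapse despite a nearly unchanged titre. Any mCherry your particles happen to carry is irrelevant to the yield.

Go ahead with your plan. Filter into a sterile tube, calculate the inoculum from the infectious titre, infect at your normal multiplicity and harvest on day three.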